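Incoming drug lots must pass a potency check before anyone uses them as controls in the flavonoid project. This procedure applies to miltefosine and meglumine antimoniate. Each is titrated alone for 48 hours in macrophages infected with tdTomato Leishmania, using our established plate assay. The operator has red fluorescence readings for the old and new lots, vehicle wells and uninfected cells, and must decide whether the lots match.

1. Use the plate readings. Amastigote counts become necessary with flavonol aglycones, which can leave persistent red background in macrophages at tens of micromolar. These wells contain no flavonol, and both drugs can be measured by fluorescence.
2. Subtract the uninfected-cell reading to remove ordinary background, then calculate inhibition as 100 × (1 − treated signal/vehicle signal).
3. Fit each IC50, checking that the doses bracket 50% to avoid extrapolation.
4. Accept the new lot if the difference is within normal assay variation, since repeat curves never match exactly.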